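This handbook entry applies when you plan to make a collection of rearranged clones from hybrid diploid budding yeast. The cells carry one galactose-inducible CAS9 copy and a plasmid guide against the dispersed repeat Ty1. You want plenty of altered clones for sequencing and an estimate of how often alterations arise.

1. Induce for only 2 or 4 hours in liquid 2% galactose. In these hybrids, most cells survive, averaging about three alterations each.
2. Plate on glucose to end induction. Days on galactose leave roughly one survivor per thousand cells, usually without CAS9 and with a similar number of alterations.
3. Sequence uninduced, guide-carrying clones too, so that you can subtract background events per clone.
4. Take the corrected events per pulsed clone as an approximate rate per division, assuming all arose in one division. Exclude continuously induced clones, because their effective exposure is unknown.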